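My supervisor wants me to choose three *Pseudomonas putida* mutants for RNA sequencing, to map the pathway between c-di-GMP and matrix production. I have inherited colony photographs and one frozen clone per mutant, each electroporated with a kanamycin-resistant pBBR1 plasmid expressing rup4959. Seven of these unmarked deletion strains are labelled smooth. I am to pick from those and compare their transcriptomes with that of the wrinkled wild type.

A shortlist taken straight from the photographs could put genes in the pathway that have nothing to do with it. If a clone has lost cyclase activity, its transcriptome will reflect lower c-di-GMP, and I would misread that as a blocked response. Electroporation reportedly rearranges pBBR1 plasmids with this insert, unlike conjugation, and neither kanamycin resistance nor a PCR band excludes that. The report comes from one laboratory and gives no frequency, so I have to test our seven myself.

1. I will extract their plasmids and have them sequenced in full beside the original.
2. I will cure each clone by growth without kanamycin, identify sensitive colonies, and verify by extraction that no plasmid remains.
3. To return the original plasmid by triparental mating, I will start overnight cultures with the appropriate antibiotics, keeping recipients at 30°C and the *E. coli* donor and pRK600 helper at 37°C. Wild-type and empty-vector crosses will run alongside.
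4. I will pool roughly 0.75 mL per partner, spin, wash, and take the pellet up in 50 µL LB. It will spend the night at 30°C on a 0.45 µm filter on antibiotic-free LB agar.
5. After suspending the growth in 10 mL M9 buffer, I will spread dilutions on LB containing kanamycin (25 µg/mL) and nitrofurantoin (100 µg/mL), confirming that no parent grows there. Chloramphenicol is unsuitable because the helper resists it.
6. I will streak no fewer than 50 exconjugants per mutant on selective LB and classify them under the stereomicroscope after 48 hours at 30°C. I will tally the types before picking clones and retain each, since a single frozen clone could have hidden a mixture.

Any mutant that now wrinkles uniformly leaves the shortlist. Those that stay smooth with an intact plasmid go on to complementation, and I will choose the RNA samples from the ones whose wrinkling it restores.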